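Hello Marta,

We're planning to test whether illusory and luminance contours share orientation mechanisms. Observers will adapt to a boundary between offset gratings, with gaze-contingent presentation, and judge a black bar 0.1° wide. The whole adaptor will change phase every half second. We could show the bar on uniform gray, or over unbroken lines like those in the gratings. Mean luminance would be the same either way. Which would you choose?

Hello Dev,

Most people would worry about an afterimage of the gratings, but your regular phase changes should keep that small. What separates your options is how much of the adapting scene survives into the test. Even parts that nobody judges affect an aftereffect, which is usually larger when they stay similar. Context-dependent adaptation may be why, but that hasn't been established.

The gray option removes the gratings just as it replaces the illusory boundary with a bar. Transfer could fall almost to nothing, and you would be tempted to infer separate mechanisms from a loss caused by the background.

Choose the lines, because they can reveal transfer that gray hides. Match the inducers in orientation, width, spacing and luminance, with no offsets, and interleave them midway between the last adapting positions. Lines crossing the bar could affect its apparent tilt, so subtract an unadapted baseline taken on the same display. Also run a version with a 0.5° clear strip, its line ends jittered by up to 0.3°.

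Keep gray and short orthogonal lines as comparisons within each observer. Finally, inspect the psychometric slopes. If the lines simply make the bar harder to judge, the slope will be shallower there, and you should not yet attribute a larger shift to similarity.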